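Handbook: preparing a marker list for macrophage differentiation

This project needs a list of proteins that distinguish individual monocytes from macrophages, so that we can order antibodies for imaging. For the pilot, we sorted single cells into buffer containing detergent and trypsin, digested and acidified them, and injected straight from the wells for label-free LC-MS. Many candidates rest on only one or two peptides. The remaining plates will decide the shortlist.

1. Include dithiothreitol (DTT) in the master mix, and do not alkylate. Otherwise, cysteines stay in disulfides or oxidize, and candidates lose supporting peptides. The gain can approach a fifth more precursors and a tenth more proteins.
2. Start with fresh 1 mM DTT, 100 mM TEAB (pH 8.5), 3 ng/µL trypsin, 1.5 ng/µL Lys-C and 0.01% dodecyl maltoside. Lys-C reduces missed cleavages, and keeping detergent low limits LC buildup.
3. Digest each cell in 1 µL for two hours at 50 °C, sealed against evaporation.
4. Promptly add 3 µL of 0.5% TFA, chill and inject directly. At about pH 2, thiols resist reoxidation. Alkylation is needed if peptides will return to neutral or basic pH.
5. Disable fixed carbamidomethylation, because it hides peptides with unmodified cysteine.
6. Verify the benefit before committing the remaining plates, since results differ between laboratories. Run size-matched cells from one plate at 0, 0.5, 1 and 2 mM DTT, in random order, without match-between-runs. Adopt the lowest dose at which cysteine precursors plateau without harming identifications or cleavage.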